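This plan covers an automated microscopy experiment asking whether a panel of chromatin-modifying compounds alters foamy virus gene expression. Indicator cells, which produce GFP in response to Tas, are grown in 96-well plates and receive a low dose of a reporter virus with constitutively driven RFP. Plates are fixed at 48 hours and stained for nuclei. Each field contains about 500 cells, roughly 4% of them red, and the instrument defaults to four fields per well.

The number of fields will be set by the expected count of double-positive cells. Constitutive RFP also marks silent or defective genomes, so we will provisionally expect only a tenth of red cells to be green. Four fields would then contain about eight double positives, too few for comparing compounds.

Because that fraction is poorly established across systems, a pilot plate will measure the red fraction f and green share p for each treatment. We will image N = k/(f × p) cells, choosing k = 100 double positives for a relative counting error, sqrt((1 − p)/k), near 10%. At f = 0.04 and p = 0.1, this means 25,000 cells, or 50 fields. A treatment lowering p to 0.01 requires 500 fields, spread over additional wells.

Both red titer and green share will be reported, since inhibition of Tas expression may chiefly affect the share. In any follow-up using Tas-linked RFP, we will instead expect inhibition to reduce red counts while overlap stays high. Red-only cells will be labeled indicator-negative, as these images cannot establish latency.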